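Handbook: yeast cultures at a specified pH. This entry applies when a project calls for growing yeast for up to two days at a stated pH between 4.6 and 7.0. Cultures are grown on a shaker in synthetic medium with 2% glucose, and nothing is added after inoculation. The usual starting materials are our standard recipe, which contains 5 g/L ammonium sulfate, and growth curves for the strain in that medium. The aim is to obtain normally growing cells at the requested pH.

The detail that matters is ammonium in a vessel that nobody titrates. Cells release acid as they consume it, taking ordinary medium to roughly pH 3.4. Buffering against all that acid can impair growth, so begin by reducing the drift at its source.

1. Use 2.5 g/L ammonium sulfate plus 2.5 g/L urea. Their effects on pH largely cancel while growth is preserved. Urea alone pushes pH upward and can markedly slow Saccharomyces cerevisiae.
2. Include 20 g/L glucose, your drop-out supplement and 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate. A base containing ammonium would upset the ratio.
3. Add dilute citrate-phosphate from the table, using 1 mL of 1 M stock per liter for each mM. Keep it this weak near neutrality or across a pH series, because even about 35 mM causes a long lag at pH 7.

| Target pH | Disodium phosphate (mM) | Citric acid (mM) |
|---|---|---|
| 4.6 | 9.4 | 5.3 |
| 5.6 | 11.6 | 4.2 |
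| 6.5 (interpolated) | 14.2 | 2.9 |
| 7.0 | 16.5 | 1.8 |

4. Adjust the complete medium with either stock, since the other ingredients shift its pH. Filter-sterilize it, because heat decomposes urea.
5. Pilot it in your own vessels beside unbuffered medium, because the evidence covers few strains and conditions. Compare lag, growth rate and final density, and reduce the buffer if lag lengthens.
6. Measure supernatant pH initially, midway and at harvest. Allow for a fall of up to about half a unit. Recheck with new stocks, because drift varies between batches.

For work solely at pH 4.6–5.6, five times as much buffer gives tighter control without harming growth. Tighter control near neutrality needs active titration or another buffer that you have checked for growth effects. Citrate binds metals, so verify the activity of any metal-dependent product.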